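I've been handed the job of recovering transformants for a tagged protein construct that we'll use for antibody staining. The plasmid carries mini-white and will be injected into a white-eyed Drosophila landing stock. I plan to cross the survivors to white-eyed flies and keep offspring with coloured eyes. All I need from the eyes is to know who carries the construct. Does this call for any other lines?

The thing I remember about mini-white is that its pigment needn't track copy number. At certain landing sites, the split version gives homozygotes several to about ten times the pigment of heterozygotes, even without a regulatory fragment. That would matter if I were measuring pairing-sensitive silencing, because expecting a doubling could conceal repression. For that job I'd divide my line's heterozygote/homozygote ratio by the ratio for an empty reporter at the same site.

But I'm only asking whether pigment is present. The background is white-eyed, so colour tells me that a fly has inherited the marker. Whether a second copy would give twice the pigment or ten times as much makes no difference to that call. An empty-reporter line and head extracts would add nothing to it.

I'll set up the crosses as planned, look through the offspring under the dissecting microscope and keep those with coloured eyes, including pale yellow ones. Then I'll cross them to a balancer stock and establish the lines.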